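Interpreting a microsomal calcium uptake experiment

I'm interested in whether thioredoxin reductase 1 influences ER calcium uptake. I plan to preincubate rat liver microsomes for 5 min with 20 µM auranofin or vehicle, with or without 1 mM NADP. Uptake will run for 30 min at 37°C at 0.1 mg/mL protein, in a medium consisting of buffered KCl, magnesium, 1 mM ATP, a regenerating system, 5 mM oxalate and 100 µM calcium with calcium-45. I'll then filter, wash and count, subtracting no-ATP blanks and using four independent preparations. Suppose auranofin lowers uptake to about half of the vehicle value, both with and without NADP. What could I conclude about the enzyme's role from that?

Attributing the drop to thioredoxin reductase 1 requires that the enzyme was working in the vehicle samples and that auranofin acted selectively. Neither is likely here.

The enzyme is mainly cytosolic, so microsomes carry little of it, and it needs NADPH. You supply either no cofactor or oxidised NADP, with no substrate added to reduce it. There should be almost no activity to inhibit in either condition, so the matching results offer no support for its involvement.

Auranofin also inhibits the reductase at nanomolar concentrations, whereas 20 µM at 0.1 mg/mL is 200 nmol per mg of protein, roughly comparable to or above the total protein thiol content. With no glutathione to compete, gold can bind cysteines on the SERCA pump and other membrane proteins, slowing pumping or increasing leak. Testing the enzyme would require adding it back with thioredoxin and NADPH, alongside omission controls.

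You could conclude that auranofin halves net ATP-dependent calcium uptake independently of added NADP, probably through direct thiol modification. The result would not establish a role for thioredoxin reductase 1.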